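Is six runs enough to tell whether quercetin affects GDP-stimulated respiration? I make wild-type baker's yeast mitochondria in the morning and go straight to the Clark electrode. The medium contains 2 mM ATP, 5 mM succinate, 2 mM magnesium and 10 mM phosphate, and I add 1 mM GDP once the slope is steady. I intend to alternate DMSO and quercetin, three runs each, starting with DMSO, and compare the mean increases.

Best answer: Alternating and averaging is the standard defense against slow aging, but it cannot balance out a single unusually large run. Fresh yeast mitochondria can respond to GDP about 2.3-fold on the first trace, then only about 1.25-fold for hours. Your DMSO increments would be in the ratio 5:1:1, against 1:1:1 for quercetin if it did nothing. You would read that as almost 60% inhibition. Randomizing merely changes which group gets the big value.

Make your opening GDP run untreated, and commit now to listing it on its own. Start DMSO runs 15–30 minutes later, noting the time since isolation and subtracting each baseline from the rate after GDP. When two in a row match within your normal repeatability, begin the balanced DMSO and quercetin series, and average that series alone. Close with an extra DMSO run to check stability.

Whether three each is enough depends on your plateau scatter, since the increment may be only about 50 nmol O/min/mg. This behavior is documented for just one strain in one laboratory, so let your own controls confirm it.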